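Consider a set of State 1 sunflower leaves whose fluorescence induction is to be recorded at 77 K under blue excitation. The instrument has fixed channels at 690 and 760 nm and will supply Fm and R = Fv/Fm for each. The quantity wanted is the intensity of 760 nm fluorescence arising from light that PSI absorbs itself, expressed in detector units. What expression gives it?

Write Fm = I + T + D at 760 nm, for intrinsic PSI emission, spillover and direct PSII emission. Take I as constant and 690 nm as purely PSII. Both T and D track PSII, so Fv = R690·(T + D), giving I = Fm·(1 − R760/R690).

A spillover estimate would require separating T from D, with a wavelength scan and a range of assumed PSII shares, since moving further out can raise apparent spillover. Here only I is wanted, and T and D are subtracted together whatever their proportions. Use the existing channels and apply the expression as it stands.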